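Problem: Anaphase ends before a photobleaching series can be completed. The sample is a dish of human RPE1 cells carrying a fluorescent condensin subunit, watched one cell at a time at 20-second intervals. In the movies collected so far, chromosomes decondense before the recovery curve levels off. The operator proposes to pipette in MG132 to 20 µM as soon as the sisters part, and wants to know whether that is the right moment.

These are RPE1 cells, which respond to MG132 quickly enough for that timing. Addition at separation fails when the drug takes effect only after cyclin B is gone, as in Drosophila S2 cells, where you must treat many metaphases and keep those separating about 30–60 minutes later. Your line needs no such head start. Have the drug ready and add it to 20 µM at onset, as proposed, or 1–2 minutes earlier. Be prompt, because even 1–2 minutes afterwards is too late. Confirm that the chromatids remain apart and condensed.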